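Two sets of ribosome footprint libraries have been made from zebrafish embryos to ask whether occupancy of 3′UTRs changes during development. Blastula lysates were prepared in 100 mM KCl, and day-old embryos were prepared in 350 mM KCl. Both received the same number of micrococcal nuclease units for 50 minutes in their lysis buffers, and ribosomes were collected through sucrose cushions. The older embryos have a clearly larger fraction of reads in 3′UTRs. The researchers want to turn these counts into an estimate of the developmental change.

A library counts the fragments that survive digestion, so begin with a simple model of survival. Let U be the starting number of protected 3′UTR sites and C the number of other protected mRNA sites, which are mostly coding.

Define the effective digestion as D = a × E × t, where E is enzyme concentration, t is time and a is activity in the chosen buffer. If the two classes are destroyed at rates u and c, the survivors number U exp(−uD) and C exp(−cD). The 3′UTR share, f, then obeys

f/(1 − f) = (U/C) × exp[−(u − c)D].

Viewing salt as a wash assumes that it reduces U. However, these footprints largely tolerate 350 mM KCl. They are also more vulnerable to digestion than coding footprints, so u exceeds c and f falls as D grows. If salt lowers a, which is plausible but unproven, f rises with salt even when the embryos are identical. The older embryos' excess therefore cannot yet be assigned to development.

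The equation shows that U/C can be compared only when the exponential term is matched.

1. Split lysate from each stage between 100 and 350 mM KCl, holding RNA input, detergent, magnesium and calcium constant.
2. Titrate the nuclease in each buffer, beginning near 100 units for 40–60 minutes at room temperature.
3. Gauge D from sucrose gradients, footprint lengths and the 18S rRNA read share.
4. Compute f as 3′UTR reads divided by all mRNA reads. A salt gap that closes at matched digestion points to enzyme activity.
5. Compare stages in one buffer at matched digestion.
6. For genes with at least 100 reads, compare f with 3′UTR length divided by transcript length before claiming regulation.

The salt effect rests on limited human and fly evidence, and findings differ among laboratories. The titration tests whether it holds in zebrafish.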